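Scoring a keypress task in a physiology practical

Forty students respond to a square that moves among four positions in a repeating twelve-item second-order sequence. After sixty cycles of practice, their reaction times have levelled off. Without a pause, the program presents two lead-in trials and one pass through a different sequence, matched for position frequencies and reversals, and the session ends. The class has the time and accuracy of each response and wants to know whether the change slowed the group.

A whole-block score can understate disruption when the replacement sequence repeats many times. People begin adjusting within two or three repetitions, so later trials dilute the cost. If the original sequence then returns, readjustment can also inflate the baseline. Such designs call for separate measures of initial cost, adaptation and recovery.

Here the replacement is shown once, at the end of the session. There are no later repetitions to dilute the score and no return trials to raise the baseline. The ordinary contrast is appropriate.

Discard errors and the two unpredictable lead-in trials. For each student, calculate:

Cost = median reaction time across the transfer pass − median reaction time in the final practice cycles.

Choose the baseline length beforehand and keep it the same for everyone. Report the mean cost with its 95% confidence interval. An interval wholly above zero supports slowing in the group.

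Twelve trials give a noisy value for any one student, so avoid ranking individuals. Describe the result as the cost of changing sequence, since slowing is not a pure measure of sequence knowledge.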